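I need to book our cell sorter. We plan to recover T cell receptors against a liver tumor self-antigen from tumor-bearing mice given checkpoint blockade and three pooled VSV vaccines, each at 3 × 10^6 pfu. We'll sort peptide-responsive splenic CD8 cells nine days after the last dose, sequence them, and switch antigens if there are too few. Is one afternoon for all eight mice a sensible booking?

That booking stakes the antigen on one date, which seems to come from a quicker response than the one you want. A slowly accumulating product looks like no product if you collect too soon. Leaves engineered to make bioplastic are similar: sample when a fluorescent reporter is brightest, and constructs that will yield polymer can appear dead.

Day 9 is when antiviral cells abound. Your self-reactive cells could still be at background, so you might sequence bystanders or abandon a good target.

With VSV, the CD8 response to a tumor self-antigen can increase from day 10 to day 30, and at your per-vector dose may only become detectable late. The cause and true peak aren't known. Book the main sort for about day 30, starting treatment early enough for the mice to reach it. Just beforehand, run an ELISPOT on spare mice against time-matched irrelevant-antigen controls. If that is negative, try the vector alone at 10^7 pfu, again reading late, before switching antigens.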